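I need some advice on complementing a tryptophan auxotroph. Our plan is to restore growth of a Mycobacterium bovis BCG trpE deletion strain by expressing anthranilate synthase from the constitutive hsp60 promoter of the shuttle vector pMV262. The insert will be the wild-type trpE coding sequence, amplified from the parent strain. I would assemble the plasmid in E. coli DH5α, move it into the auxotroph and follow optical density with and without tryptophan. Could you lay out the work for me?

Your route through DH5α is the right one. This vector does give trouble with the feedback-resistant trpE variants Ser67Ala and His170Asn, whose enzymes escape inhibition by tryptophan. Under its hsp60 promoter, those two consistently fail to clone in DH5α, and their ligations should be electroporated directly into BCG. Your insert is the wild-type gene, which clones in exactly this vector and host.

1. Amplify trpE with a proofreading polymerase, adding restriction sites that place it in the correct orientation behind hsp60.
2. Digest and purify the insert and vector. Treat the cut vector with 0.5 µL alkaline phosphatase for 30 minutes to limit self-ligation, remove the enzyme and ligate.
3. Transform DH5α, allow the cells to recover, and select overnight on LB agar with kanamycin.
4. Miniprep a few colonies. Confirm the plasmid by digestion and sequencing, as you would for any PCR-derived insert.
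5. Grow the auxotroph with tryptophan and wash it in 10% glycerol to make competent cells.
6. Electroporate the confirmed, salt-free plasmid. Conventional starting settings are 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette. Give a second aliquot empty pMV262 to make the negative control for your growth curves.
7. Let the cells recover in antibiotic-free broth containing tryptophan. Plate on 7H11 with tryptophan and 25 µg/mL kanamycin, and allow about three weeks at 37°C.
8. Identify transformants by colony PCR across a vector-insert junction and expand them in supplemented broth.
9. Wash the cultures so that carried-over tryptophan cannot support growth. Start the complemented, empty-vector and parent strains at equal densities in both media.

Order the primers and begin the DH5α cloning as you proposed.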